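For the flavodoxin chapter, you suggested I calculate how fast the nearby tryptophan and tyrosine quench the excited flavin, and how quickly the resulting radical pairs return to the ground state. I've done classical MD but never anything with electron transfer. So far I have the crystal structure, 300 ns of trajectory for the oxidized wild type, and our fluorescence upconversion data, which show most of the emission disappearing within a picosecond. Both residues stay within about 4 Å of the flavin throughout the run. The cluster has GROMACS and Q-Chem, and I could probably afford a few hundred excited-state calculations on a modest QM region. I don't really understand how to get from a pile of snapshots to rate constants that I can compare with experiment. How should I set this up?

Use Marcus theory, with energy gaps and couplings from your snapshots.

1. Take 100 snapshots, treating lumiflavin and both side chains quantum mechanically and everything else as point charges.
2. Run TDA ωB97X-D/6-31G* with ten states and fragment charge difference couplings. Test five snapshots first. Mixing with nearby flavin excitations can inflate two-state recombination couplings. This isn't universal, so check those five with the multistate version (ground, flavin and radical pair states together), and switch if they disagree.
3. Run MD with each radical pair's charges, and repeat on 75 snapshots each.
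4. For each reaction, average the product minus reactant energy in both ensembles, letting oxidized snapshots approximate excited flavin. Half their sum gives the reaction free energy, and half their difference the reorganization energy.
5. Calculate rates using mean squared couplings, with Marcus–Levich–Jortner for recombination.

Compare the inverse of the summed forward rates with upconversion, expecting only order-of-magnitude agreement because quenching outruns protein relaxation. Testing recombination requires transient absorption, and tyrosine may also transfer a proton.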